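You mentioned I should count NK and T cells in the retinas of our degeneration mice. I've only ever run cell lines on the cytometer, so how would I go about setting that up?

I'd digest perfused retinas gently, stain a small panel and count with beads. Expect very few lymphocytes, perhaps tens per healthy retina, so pool both eyes per mouse and practice on spleen first.

Perfuse with cold PBS and dissect the retina free of choroid and ciliary body. Digest in about 1 mg/mL collagenase D with 0.1 mg/mL DNase I for 20 to 30 minutes at 37°C, avoiding papain, which can strip markers. Triturate, filter at 70 µm and spin at 350 g for five minutes.

Apply a fixable viability dye in PBS, then Fc block, then CD45, CD11b, CD3, NK1.1, NKp46, CD4 and CD8 for 30 minutes on ice. Wash, add counting beads and run nearly the whole tube. Gate live CD45-high singlets with low side scatter, then CD3+ T cells and CD3−NK1.1+NKp46+ NK cells. Require NKp46 because microglia may express NK1.1 during degeneration. That is unsettled in spinal cord and may not apply to retina, so check your CD45-intermediate CD11b+ cells for it. Keep CD11b-positive events in the NK gate, since mature NK cells express it. In BALB/c mice, replace NK1.1 with CD49b. Total cells equal cell events multiplied by beads added, divided by beads acquired.

Bring single stains, fluorescence-minus-one controls and age-matched healthy retinas. Identically digested spleen shows you where lymphocytes fall among the photoreceptor debris.

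If blood contamination persists, inject labeled anti-CD45 intravenously three minutes before euthanasia and exclude labeled cells. If counts are too low, use immunostained flat mounts, which also show location.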